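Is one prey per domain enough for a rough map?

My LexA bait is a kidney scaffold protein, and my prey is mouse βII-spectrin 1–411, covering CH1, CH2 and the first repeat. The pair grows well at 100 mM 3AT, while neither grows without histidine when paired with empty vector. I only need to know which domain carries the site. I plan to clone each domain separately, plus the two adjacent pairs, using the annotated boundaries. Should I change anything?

Cutting between domains is the natural first choice, and here it is the right one. It becomes misleading when a retained element suppresses binding, as the first CH2 helix of β-spectrin can. That possibility justifies starting a prey inside CH2 when intact fragments are weak, negative or untested. Your 1–411 prey contains both CH1 and that helix and already supports growth at 100 mM 3AT, so they are not hiding this interaction.

Make your five constructs, keeping the connecting linkers in the pairs. Test them beside 1–411 across 0–200 mM 3AT, including 1, 2, 5 and 10 mM, with an empty-bait control for each. Confirm expression before interpreting any negative.

If one domain behaves like the parent, it is sufficient for the interaction in yeast. If only a pair works, the site may cross their junction or need both for folding. Read the tolerances as a ranking rather than as affinities, and test separately whether the interaction matters in kidney cells.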